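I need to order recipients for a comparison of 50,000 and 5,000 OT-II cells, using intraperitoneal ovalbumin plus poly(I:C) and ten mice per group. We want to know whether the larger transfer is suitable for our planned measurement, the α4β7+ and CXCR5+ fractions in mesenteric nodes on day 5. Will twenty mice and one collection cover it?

A lone endpoint can hide a difference that arises early and then evens out. This system has one: 50,000–200,000 cells give a higher α4β7+ fraction on day 3 than 5,000, against what competition for priming predicts. It disappears by day 5, and CXCR5+ frequency and relative egress show no detectable dose dependence.

To be misled, though, I would have to apply the late agreement to an earlier day. Our measurement is itself on day 5, with the very receptor, adjuvant and route for which the fractions are known to converge.

I'll order twenty mice, immunize them identically, collect all nodes on day 5, and report the between-dose differences with confidence intervals.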